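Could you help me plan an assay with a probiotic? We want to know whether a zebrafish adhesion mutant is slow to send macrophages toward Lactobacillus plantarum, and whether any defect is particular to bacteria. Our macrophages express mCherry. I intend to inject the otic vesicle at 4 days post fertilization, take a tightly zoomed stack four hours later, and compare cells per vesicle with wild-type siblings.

Where recruited macrophages end up depends on the larva's age. At 3 days they can be counted inside the vesicle, whereas at 4 days they enter less readily and cluster around it. Your tight stacks could miss those cells and make the genotypes look alike. This rests on qualitative imaging with Mycobacterium marinum, so you will need to check it for your bacterium.

1. Choose the age first. If you want to count only the interior, inject at 3 days and confirm that cells enter. If you stay at 4 days, zoom out, deepen the stack and include the tissue around the ear as follows.

2. Film a few wild types from about one to five hours after injection to see where macrophages collect. Look around any ear that seems empty.

3. Run a pilot with bacteria-injected and mock-injected wild types. Plot macrophage density against distance from the vesicle wall, and extend your counting zone to where the curves meet. There is no validated width to borrow, so fix your own before comparing genotypes.

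4. Tally interior and surrounding cells separately in every larva, and make their total your main outcome.

5. Include mock injections for both genotypes. For each, net recruitment is the mean total with bacteria minus the mean mock total. This allows for resident and wound-attracted cells without discarding the tissue where recruits gather.

6. Recount with a somewhat smaller and larger zone to see whether the conclusion holds.

7. If the mutant recruits poorly, compare total macrophage numbers and test an unrelated attractant such as leukotriene B4. Normal results only argue against a cell shortage or general immobility. Also amputate tail fins of uninfected mutants and wild types at 3 days and count wound macrophages four hours later, because a defect can appear in one injury assay and not another. Claim specificity only among the stimuli you tested.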